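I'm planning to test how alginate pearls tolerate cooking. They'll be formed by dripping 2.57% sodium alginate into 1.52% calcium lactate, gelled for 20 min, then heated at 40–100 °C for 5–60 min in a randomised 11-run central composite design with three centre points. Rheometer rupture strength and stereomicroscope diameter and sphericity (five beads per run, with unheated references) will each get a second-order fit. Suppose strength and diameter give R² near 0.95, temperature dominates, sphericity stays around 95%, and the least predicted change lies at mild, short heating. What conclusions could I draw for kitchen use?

Let's follow a pearl through the process. Calcium crosslinks the alginate into a network that does not melt at cooking temperatures, and lactate binds calcium too weakly to undo it. After 20 minutes some further setting is possible, but unheated references of the same age account for that. Blotting and waiting under the microscope lamp remove a little water, which should be minor with prompt measurement. Heating can expel water, rearrange junctions and slowly shorten chains, so size and strength can change while the pearl stays round. Steady sphericity therefore fits our other results.

The heating liquid also exchanges ions with the gel. In plain water, we expect free calcium to wash out while most junction calcium stays bound over an hour. Citrate, phosphate, plenty of salt or strong acidity could change texture considerably. That limits which recipes we can extend the numbers to, without undermining the comparison in our test liquid.

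Could the quadratic mislead us? We are fitting six coefficients to nine distinct settings, so it could smooth over early shrinkage followed by a plateau, and predictions at the extreme corner will be less certain. But to reverse our advice, hotter or longer cooking would have to alter the pearls less than brief warming does. Neither the strong temperature trend nor the chemistry suggests that. We are relying on a broad trend, so modest errors in curvature matter little.

We can conclude that these pearls keep their round shape across the conditions tested, that temperature matters more than time for size and rupture strength over these ranges, and that mild, short heating best preserves their original properties. In the kitchen, we would warm them gently or add them near serving, expecting hotter cooking to change their size and bite without melting them. We would give this as a range of gentle conditions for this formulation in similar liquids, without claiming a precise optimum or that diners prefer that texture.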